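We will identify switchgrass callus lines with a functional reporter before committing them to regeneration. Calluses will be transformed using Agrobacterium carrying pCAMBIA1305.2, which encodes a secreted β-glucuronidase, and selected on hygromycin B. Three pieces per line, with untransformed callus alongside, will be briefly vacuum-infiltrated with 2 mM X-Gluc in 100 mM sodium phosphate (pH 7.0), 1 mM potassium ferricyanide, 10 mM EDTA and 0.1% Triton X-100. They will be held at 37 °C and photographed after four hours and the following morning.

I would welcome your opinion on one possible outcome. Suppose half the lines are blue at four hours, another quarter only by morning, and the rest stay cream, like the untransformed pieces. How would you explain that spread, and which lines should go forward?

Blue callus after Agrobacterium transformation raises the possibility that surviving bacteria are doing the staining. However, the GUSPlus gene in pCAMBIA1305.2 contains an intron that bacteria cannot splice, so this is unlikely. Endogenous plant activity is also disfavoured by your pH 7 phosphate, and the cream untransformed pieces show that it is negligible even overnight.

Because the enzyme is secreted, infiltration and Triton could wash some into the buffer. That may blur the pattern or tint the solution, but it would have to strip nearly all the activity to hide a good line. Enzyme remains in the walls and secretory pathway, and ferricyanide speeds formation of insoluble indigo nearby. Ferricyanide can inhibit the enzyme somewhat, but 1 mM is a normal dose, and EDTA is harmless to this metal-independent activity. Keep lines in separate wells, and treat the stained pieces as sacrificed, since the detergent, chelator and overnight incubation will damage them.

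Vacuum and Triton should give adequate access in small pieces. Differences in compactness could shift the timing, but are unlikely to explain all three pieces of a line staying cream.

The spread most likely reflects ordinary variation among transformation events, including insertion site, copy number and silencing. Early blue lines express strongly, overnight lines express weakly or in fewer cells, and cream lines are silenced, lack an intact reporter or escaped selection. Take unstained callus from the four-hour positives forward, favouring uniformly staining, embryogenic lines. Keep the overnight positives as reserves and drop the cream lines.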